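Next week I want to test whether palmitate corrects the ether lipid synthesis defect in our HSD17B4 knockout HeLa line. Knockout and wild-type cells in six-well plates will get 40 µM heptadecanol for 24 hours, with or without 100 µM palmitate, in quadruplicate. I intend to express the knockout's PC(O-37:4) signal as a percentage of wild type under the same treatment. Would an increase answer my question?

Percent of matched wild type on one marker is the customary readout, but here it rises because the denominator falls. Palmitate markedly lowers labeled ether PC in wild-type HeLa and leaves it unchanged in HSD17B4 knockouts. Meanwhile, you would overlook the real recovery: labeled ether PE returns almost fully in the knockout and dips only slightly in wild type.

Keep your doses and timing, and add vehicle wells without heptadecanol. Measure PE(O-39:7) as well as PC(O-37:4). Scale each to an internal standard of the same class and to protein, then take away its vehicle background.

Plot the markers in separate panels, since adding them would smear the two responses together. In each, first ask whether palmitate lifts the knockout above its own untreated level. Then compare it with wild type both with and without palmitate.

Flat PC could represent a real remaining deficit, but it doesn't establish failed rescue, nor does falling wild-type PC establish pathway inhibition. If PE is the only class to come back, make your conclusion "palmitate rescues ether PE."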